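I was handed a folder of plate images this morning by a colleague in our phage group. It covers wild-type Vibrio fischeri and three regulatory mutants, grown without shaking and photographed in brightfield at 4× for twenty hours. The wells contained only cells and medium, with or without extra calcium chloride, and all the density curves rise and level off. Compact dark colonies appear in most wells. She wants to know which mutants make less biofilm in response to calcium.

My first question is whether I can treat dark objects as biofilm. I would hesitate if phage had lysed much of the culture, because strains short of matrix can then form big aggregates that wild type lacks. Counting those makes a defective mutant look competent. For such a plate, I would want a matrix-null strain grown with phage to show me what to exclude.

These wells received no phage, though, and none of the curves shows a collapse. There is no wave of lysis to produce those aggregates. A ceiling on object area would have no purpose here, and it could discard the largest real colonies, which may be the very response she is after.

I will therefore do the ordinary analysis. I'll invert the frames, correct the background, smooth lightly, and apply a single threshold across the plate. After checking a few overlays to see that faint colonies are captured, I'll total the inverted intensity inside each mask. Then I'll compare each mutant's calcium response with the wild-type response, using independent cultures as replicates.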